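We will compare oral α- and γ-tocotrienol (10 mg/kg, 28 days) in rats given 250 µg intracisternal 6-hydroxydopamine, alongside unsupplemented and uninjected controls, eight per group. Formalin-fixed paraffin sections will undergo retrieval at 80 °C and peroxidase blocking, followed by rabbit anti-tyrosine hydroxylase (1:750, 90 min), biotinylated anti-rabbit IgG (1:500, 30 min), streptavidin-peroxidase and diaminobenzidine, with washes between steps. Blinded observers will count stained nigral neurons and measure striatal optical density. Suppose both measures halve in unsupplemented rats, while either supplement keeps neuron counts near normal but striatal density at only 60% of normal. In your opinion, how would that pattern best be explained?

The best explanation is that both tocotrienols protect dopaminergic cell bodies in the substantia nigra much better than they protect the terminals in the striatum. Neuron counts recover nearly all of the deficit, whereas striatal density moves from 50% to 60% of normal, recovering only about a fifth. With eight rats per group, that small striatal gain may not be distinguishable from no gain, and nothing in the pattern favours one isomer.

This separation makes biological sense. 6-Hydroxydopamine enters through catecholamine transporters, which are abundant on terminals, and generates oxidative damage there. The long, highly branched axons are especially vulnerable, and a neuron can survive after losing much of its arbor. A lipid-soluble antioxidant could therefore keep the cell body healthy without saving its projection. Surviving fibres may also contain less tyrosine hydroxylase, so the reduced density reflects some combination of fewer terminals and less enzyme in each.

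Could non-specific binding of the secondary antibody produce the pattern, given that no serum block is listed? It would have to create neuron-shaped profiles in the nigra selectively in supplemented animals, in numbers sufficient to replace half the normal population. Anti-rabbit IgG at 1:500 with washes usually gives, at most, faint diffuse background in rat brain, which is readily distinguished from darkly stained neurons and their processes. All groups receive the same reagents, and the halving of both measures after the toxin shows that the stain is tracking the lesioned pathway. A shared background would slightly understate the percentage loss in the striatum, so it could not create the persistent deficit either.

The result would support preservation of tyrosine hydroxylase-positive nigral neurons by both α- and γ-tocotrienol, with little protection of their striatal innervation.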